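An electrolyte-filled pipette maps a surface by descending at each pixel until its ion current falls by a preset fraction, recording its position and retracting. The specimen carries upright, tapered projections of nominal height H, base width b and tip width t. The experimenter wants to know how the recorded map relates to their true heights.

Current falls when a surface restricts access to the aperture. A surface facing the opening does this strongly, while one parallel to the pipette does so weakly. Geometric convolution ignores this difference and therefore predicts full-height peaks.

Each wall moves inward by (b − t)/2 over a rise H, giving an angle from vertical of α = arctan[(b − t)/(2H)]. When α is only a few degrees, vertical detection depends on the apex. If that is no wider than the aperture and well below the pixel spacing, the pipette can reach the floor before triggering, losing all of H.

Now incline the pipette and its travel to θ above the substrate. Its angle to the facing wall's normal becomes |θ − α|, so a shallow approach restores obstruction.

Retracting a distance L gains L sin θ in height, so hops must exceed H/sin θ. A path grazing the apex lands H/tan θ beyond it, defining the shadow. Projecting the backward axial coordinate w and upward perpendicular coordinate u onto the vertical gives height as w sin θ + u cos θ.

This geometry supplies no critical angle and ignores sideways contact, so test a known array and inspect it afterward.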